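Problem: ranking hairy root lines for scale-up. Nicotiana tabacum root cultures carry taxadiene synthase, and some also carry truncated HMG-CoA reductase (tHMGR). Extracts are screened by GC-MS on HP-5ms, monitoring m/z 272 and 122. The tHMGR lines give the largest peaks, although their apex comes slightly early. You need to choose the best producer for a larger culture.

Ranking by these areas could select a line that makes no extra taxadiene. In Nicotiana benthamiana, tHMGR raises a native compound that elutes just ahead of taxadiene and shares m/z 272, 257, 122 and 107. Whether tobacco roots do the same is uncertain, so test roots carrying tHMGR without the synthase. Acquire full scans and look for the extra ions 218, 203, 175 and 147, particularly at the peak's front. If they appear, separate the compounds with another oven program or column, and rank lines only on the resolved peak matching taxadiene's spectrum.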